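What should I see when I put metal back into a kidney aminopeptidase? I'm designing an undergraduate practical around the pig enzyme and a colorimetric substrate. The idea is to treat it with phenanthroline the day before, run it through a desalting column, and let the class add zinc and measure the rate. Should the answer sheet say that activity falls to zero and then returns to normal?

Run a pilot with both EDTA and phenanthroline before you write the answer sheet. Neither complete loss nor complete recovery is safe to promise, and the chelator can decide whether activity comes back at all.

That is known for the isolated peptidase domain of the collagenase ColT cleaving FALGPA. It keeps substantial activity after a night in either chelator. Zinc plus calcium then boosts it after EDTA, but not after phenanthroline. Results vary among labs, and for your aminopeptidase this is a risk to check, as follows.

1. Divide the enzyme among EDTA, phenanthroline and no chelator, with the same solvent content in each. The ColT treatment, 10 mM overnight at 4 °C, is a starting point.
2. Desalt all three into a buffer that suits your enzyme, made without added metals.
3. Split each into four at equal protein concentration. Add nothing, zinc, calcium or both, substituting another metal for calcium if your enzyme is thought to need it. ColT gets 10 µM ZnCl₂ and 10 mM CaCl₂ for 30 minutes at 4 °C, at 0.1 mg/ml protein.
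4. Measure rates at one temperature, such as 25 °C, with each tube's metal concentrations also present in its assay buffer.
5. Divide every rate by that of the unstripped enzyme given both metals. Judge recovery against each stripped sample's own no-metal value.
6. If even the pair does nothing, desalt again, try a range of zinc concentrations and wait longer. A late recovery points to leftover chelator or poor reloading, while none suggests lasting damage.

With phenanthroline alone, a failed rescue could persuade your whole class that a zinc enzyme has no use for zinc. If both chelators allow recovery, keep your original plan. If just one does, build the practical around it, and write the answer sheet from the baseline and recovery you measured.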